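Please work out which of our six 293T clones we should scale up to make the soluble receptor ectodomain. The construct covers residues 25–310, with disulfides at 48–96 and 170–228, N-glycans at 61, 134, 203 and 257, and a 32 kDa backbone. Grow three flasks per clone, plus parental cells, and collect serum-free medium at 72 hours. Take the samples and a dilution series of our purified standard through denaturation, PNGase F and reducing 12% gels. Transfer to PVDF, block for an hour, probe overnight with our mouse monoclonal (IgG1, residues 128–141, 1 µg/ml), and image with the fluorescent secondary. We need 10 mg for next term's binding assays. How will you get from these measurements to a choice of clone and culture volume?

I need to turn band intensity into milligrams per litre, which requires the antibody to recognise the treated samples and standard equally well. Reduction is unlikely to hurt, since residues 128–141 look like a linear epitope and include none of the disulfide cysteines. A 12% gel suits a 32 kDa backbone, serum-free medium avoids heavy albumin loading, and parental medium will expose unrelated bands.

The glycan at 134, however, sits in the middle of the epitope. PNGase F converts an occupied asparagine to aspartate as it removes the sugar, so digestion changes the sequence my antibody has to bind. If the antibody was raised against an unmodified peptide, removing the glycan might help, or the new charge might abolish binding. If it was raised against glycoprotein, it might need the sugar. I cannot tell which from the information here. A blank blot would at least be obvious, but I could also detect only molecules that were never glycosylated at 134 and rank the clones on that minority. Simply skipping digestion carries the same risk if the sugar blocks binding.

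While the flasks grow, I will therefore run equal amounts of standard with and without PNGase F, comparing the blot against a total-protein stain, with an enzyme-only lane because PNGase F runs near my product. If the digested standard gives a strong signal, at least matching the untreated one, I will proceed as written. If it is weak or lost, I will quantify with an antibody against another region. I will then interpolate within the standard's linear range and choose the highest mean titre across three flasks, breaking near-ties by growth. Assuming 50% purification recovery, I need 20 mg in the harvest, so a clone giving 5 mg per litre would require four litres under the same culture conditions.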